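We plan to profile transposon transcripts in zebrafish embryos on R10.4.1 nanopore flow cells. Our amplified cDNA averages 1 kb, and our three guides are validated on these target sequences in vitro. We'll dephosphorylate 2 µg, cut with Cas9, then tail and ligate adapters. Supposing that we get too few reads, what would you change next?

Most people would suspect poor cutting, but your validated guides make that unlikely. I'd look at the step that is trusted to reduce something to zero without anyone measuring what is left. Suppression is often partial, and a remainder can dominate when the source is large or the readout sensitive. Speech software set to erase the natural variation in a speaker's vowels can leave much of it in the headphones, probably through tracking and filtering errors.

Your zero setting is dephosphorylation. Short cDNA has a great many ends, and each keeps a 3′ hydroxyl that apparently still accepts one strand of an adapter. On R9.4.1 cells, such libraries leave over half the available pores showing adapter, and the poor yield is easily mistaken for scarce transcripts. For your newer chemistry this is only a suspicion, so inspect the pore states during the first half hour. Mostly empty pores would suggest too little adapted target.

If adapter dominates, remake the library with its 3′ ends blocked before the phosphatase step. Give the cDNA two hours at 37 °C with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂, then heat-inactivate and purify. The adapter signal should almost disappear. In either case, release the ends that Cas9 covers after cutting, which roughly quadruples output on the older cells: use thermolabile protease at 56 °C for ten minutes, then 70 °C for fifteen.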